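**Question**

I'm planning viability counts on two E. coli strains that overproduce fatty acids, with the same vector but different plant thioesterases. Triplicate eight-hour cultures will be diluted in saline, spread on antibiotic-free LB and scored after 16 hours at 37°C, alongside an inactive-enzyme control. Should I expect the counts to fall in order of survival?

**Best answer**

Antibiotics finishing off fragile cells would be the usual concern, but your agar has none. However, you're giving weakened cases a single early chance to show what they can do, and that makes lateness look like inability. Weakly interacting proteins, for instance, can stay clear for hours before forming droplets, so early images suggest that they can't condense.

Bare agar at 16 hours is your clear solution. Expect survival to be underestimated, most of all in whichever producer recovers more slowly. The order could even flip, with all three replicates agreeing.

Such strains can add colonies for around five days, probably because damaged cells restart at different times. Close relatives differ in pace, and the slower may survive much better. Dot the colonies at 16 hours, then hold the plates at room temperature, protected from drying. Recount daily for at least five days, and rank only after every count has stood still for two.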